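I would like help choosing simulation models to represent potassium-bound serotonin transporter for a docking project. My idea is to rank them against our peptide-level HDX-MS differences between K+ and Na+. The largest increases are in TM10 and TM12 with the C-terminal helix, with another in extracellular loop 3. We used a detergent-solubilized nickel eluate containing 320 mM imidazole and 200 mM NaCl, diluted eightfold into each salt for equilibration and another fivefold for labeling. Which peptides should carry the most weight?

Give weight only to differences that persist without imidazole. Your samples contain equal amounts, but subtraction removes its effect only if both states respond equally. In this transporter, imidazole can raise uptake in K+ while having little effect in Na+, including in TM10 and the TM12/C-terminal region. Your ranking could therefore favor models that reproduce an additive's effect, and the docking would inherit the error. More replicates would not reveal it.

1. Divide each eluate concentration by the cumulative dilution. Imidazole was 40 mM during equilibration and 8 mM during labeling. Your potassium samples also carried 25 mM and then 5 mM sodium.

2. Move the protein into each target buffer by dialysis or size exclusion. Keep detergent and lipids unchanged, and check that it still binds ligand. This removal matters most.

3. Label replicates in four conditions: Na+ and K+, each with and without imidazole added back at the concentrations above. Match the pH throughout. A sodium control alone could falsely reassure you.

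4. For every peptide and time, calculate ΔD = D(K+) − D(Na+), where D is uptake. The bias is ΔD with imidazole minus ΔD without it. For independent samples, its standard error is √Σ(s²/n) across the four conditions, where s is the standard deviation of n replicates.

5. Compare the differences with your own replicate error, looking for agreement at consecutive times. Two-state thresholds of about 0.3–0.5 deuterons are only a rough guide to sensitivity.

6. Rank the models against the imidazole-free differences. Exclude signals that vanish on removal and return on add-back.

Do not discard peptides by location alone, because real potassium responses can overlap with additive effects, notably in loop 3 and the intracellular end of TM12. The evidence is limited to this protein in detergent and establishes no mechanism or safe concentration. Until your controls are done, postpone the ranking and report the uptake changes with the residual concentrations, leaving their cause open.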